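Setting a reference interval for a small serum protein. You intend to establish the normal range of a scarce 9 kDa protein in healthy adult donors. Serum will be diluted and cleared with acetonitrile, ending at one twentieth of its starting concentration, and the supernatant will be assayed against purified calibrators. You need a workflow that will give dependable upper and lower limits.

Secure recovery first, since protein lost to the pellet drags both limits down. Combine one volume of serum with seven of water and twelve of acetonitrile. This 60% mixture removes most abundant protein and generally leaves small markers dissolved. PBS or 50 mM phosphate at pH 7.5 abolishes that separation, however clean the extract looks. Spike serum with your intact protein, then measure it and albumin in pellet and supernatant, running any preferred diluent alongside water. Calculate the interval only from a preparation that passes on both counts.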